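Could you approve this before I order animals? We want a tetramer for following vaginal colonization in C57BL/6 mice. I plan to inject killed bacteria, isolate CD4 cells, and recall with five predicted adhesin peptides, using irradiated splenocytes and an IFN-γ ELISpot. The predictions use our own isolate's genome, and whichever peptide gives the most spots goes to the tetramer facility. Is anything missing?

People often worry about sequence differences between strains, but predicting from your own isolate removes that problem. The weak point is that you are looking for a few specificities in a response raised against a crowd. With so many targets on offer, the cells for any single one probably stay scarce. Your adhesin peptides could all look like background, and you would give up on one that could have stained cells after colonization. That can happen, although the evidence is too limited to say how often.

I would swap what goes into the mouse and what goes into the well. Give each of five groups one peptide, 100 µg under the skin with 25 µg LPS in incomplete Freund's adjuvant, and give a sixth adjuvant alone. Twelve days later, offer the expanded CD4 cells whole killed bacteria, titrated around 10⁸, alongside peptide-only wells at 25 µg/mL. Peptide recall shows that priming worked, while bacterial recall shows that the epitope is processed from the organism. Don't pick the biggest peptide response. Subtract no-antigen counts and send the facility a candidate, or two if affordable, that exceeds the adjuvant group in both tests.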